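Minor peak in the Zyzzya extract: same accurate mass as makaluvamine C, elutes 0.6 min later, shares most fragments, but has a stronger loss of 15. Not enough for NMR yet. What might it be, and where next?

My best bet is a positional isomer with the methyl on a different nitrogen. Makaluvamine A is the first candidate, since it shares C's formula and is well known from Zyzzya. The evidence is the formula and shared fragments. The stronger loss of 15 neither proves nor locates a methyl, because even methyl-free makaluvamine I can lose CH₃ near 40 eV, apparently by rearrangement of the core. An O-methyl isomer is less likely, though those also lose methyl readily. The other possibility is an in-source fragment of a larger, later-eluting makaluvamine.

Start with the data you have. Confirm that the loss is 15.023 for CH₃, rather than 15.011 for NH, and that the fragment follows the peak's elution profile, which argues against co-isolation. For better evidence of methylation, check for core fragments 14.016 above those of makaluvamine I. Then look for a heavier ion with exactly the same elution profile. If there is one, lower the cone or fragmentor voltage, and an in-source fragment should shrink relative to it.

If the peak is independent, co-inject with authentic makaluvamine A, or an extract known to contain it, adding enough to roughly double the peak. Compare spectra at about 20, 35 and 50 eV in the same session, because fragment ratios depend heavily on energy. Matching spectra and a single symmetrical peak on both C18 and a pentafluorophenyl column would make a convincing identification.

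If it doesn't match, search the formula in MarinLit for other known isomers. Collecting a little and infusing it in deuterated methanol will count exchangeable hydrogens, which can narrow the options when compared with C.

Should it still look new, pool the peak from repeated semipreparative runs, starting with side fractions from any makaluvamine C purification. Roughly 100 micrograms can be enough for proton, HSQC and HMBC spectra on a microcryoprobe, and HMBC from any methyl should place it. Until then, report it as an isomer of makaluvamine C.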